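## When BRIL leaves the target blurred

Small membrane proteins without binders are commonly enlarged for cryo-EM with a BRIL fusion and anti-BRIL Fab. Even carefully designed linkers do not ensure an interpretable target. In the 33 kDa human insertase MTCH2, a designed fusion gives clear BRIL density but target density too poor to model. Grafting in a nanobody-binding loop from its relative UCP1 and enlarging the nanobody gives roughly 3–4 Å maps, enough to build a model.

## Borrow a relative's epitope

Choose a target loop that matches the donor loop in position and approximate length, is poorly conserved and tolerates mutation. A workable MTCH2 recipe follows.

1. Replace residues 203–222 with UCP1 residues 198–218. Add the supporting substitutions L199V, A200Y and T226A, although their necessity is unknown. The chimera is stably expressed, inserts substrates and purifies monodisperse.
2. Adapt nanobody pMb65 to bind NabFab, a universal anti-nanobody Fab, by removing its first three residues and introducing V5R, A17P, P27A, K89E, Q123K and Q126P.
3. Solubilize the target in 2% undecyl maltoside and purify it in 0.07%.
4. Mix target, nanobody, NabFab and anti-Fab nanobody at a 1:1.5:2:2.5 molar ratio overnight at 4°C. Isolate the complex by size exclusion and freeze grids at 3.4–5.9 mg/ml.
5. Finish processing with global CTF refinement, reference-based motion correction, nonuniform refinement and target-masked local refinement.

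## Why it helps

Added mass aids particle alignment most when rigidly attached. A likely explanation is that BRIL moves relative to MTCH2 while the nanobody holds more firmly. Alternatively, the graft and its binder may steady MTCH2 itself, which would make transfer to other proteins less predictable. The recipe works for MTCH2 either way. Processing may also account for part of the advantage, so give existing BRIL data target-masked refinement before abandoning them.

## Checks and limits

For a new target, confirm that the chimera retains activity and that all four components coelute. Redesign a graft that fails either test.

The approach works for wild-type and mutant human MTCH2 in detergent, using the UCP1 loop and pMb65. It sacrifices a native loop and requires three purified binders. Other targets, including SLC25 carriers, other donor nanobodies and nanodiscs are untested, so treat them as reasonable attempts without assured success. BRIL does work for other membrane proteins.

For a small target that stays blurred with BRIL and has a relative with a loop-binding nanobody, default to grafting that loop and adding NabFab before further linker optimization.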